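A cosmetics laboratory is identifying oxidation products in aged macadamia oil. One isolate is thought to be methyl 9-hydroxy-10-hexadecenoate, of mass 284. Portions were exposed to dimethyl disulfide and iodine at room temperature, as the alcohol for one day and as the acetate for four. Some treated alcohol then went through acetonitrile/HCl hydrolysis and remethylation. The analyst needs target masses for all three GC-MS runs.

The targets follow from whether the allylic oxygen remains. Adding 94 to every starting mass assumes that it always does.

The free alcohol mostly keeps its oxygen, so its principal product is the bis(methylthio) adduct at 284 + 94 = 378.

The acetate mostly trades acetoxy for methylthio, giving 326 − 59 + 47 = 314. Sulfur can enter at C9 or C11, producing two unsaturated isomers. Adding DMDS gives 408, but these tris compounds reach only around a quarter in four days.

Acid destroys the alcohol's adduct and leaves chiefly the same thioethers. Thus 314 is also the third run's main target.

The groups outside C9–C11 weigh 157 and 71. Thioether fragments retain one group plus 86, so extract m/z 243 and 157 across each peak. Tris fragments retain one plus 60, giving 217 and 131.

An 11-hydroxy-9-ene predicts identical thioethers. To exclude it, hydrogenate fresh isolate over Adams' catalyst, acetylate, and establish the oxygen position through alpha cleavage. The product balance is known from few examples, so verify it by integrating each run.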